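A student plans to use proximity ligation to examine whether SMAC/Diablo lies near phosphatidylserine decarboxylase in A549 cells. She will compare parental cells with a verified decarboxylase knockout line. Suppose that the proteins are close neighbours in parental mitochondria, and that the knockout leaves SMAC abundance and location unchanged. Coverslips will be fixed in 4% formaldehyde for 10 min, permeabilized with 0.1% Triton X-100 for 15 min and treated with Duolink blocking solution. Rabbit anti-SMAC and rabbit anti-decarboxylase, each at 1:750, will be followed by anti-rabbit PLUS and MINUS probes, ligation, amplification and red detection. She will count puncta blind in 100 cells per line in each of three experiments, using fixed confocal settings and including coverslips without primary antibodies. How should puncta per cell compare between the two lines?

A punctum forms when a PLUS probe and a MINUS probe sit close enough to template a DNA circle. Here both probes recognize rabbit IgG, so neither can tell which primary antibody it has bound. They can occupy a single anti-SMAC antibody, or two antibodies on neighbouring SMAC molecules, which are dimeric and concentrated in mitochondria. SMAC alone should therefore give abundant signal, even if the decarboxylase is nowhere nearby.

Nonspecific binding and background ligation could also add puncta, but with blocking and dilute antibodies they should be minor beside this on-target signal. Coverslips without primary antibodies will look clean and give false reassurance, because they lack the rabbit IgG responsible.

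Both lines should show plentiful mitochondrial puncta, with the knockout remaining far above background. Counts may be similar or somewhat lower in the knockout, depending on how much the decarboxylase antibody contributed. Any decrease would not demonstrate proximity, because that antibody also generates puncta by itself. The student should use validated primaries from different species with matching probes, or conjugate the two rabbit antibodies directly to PLUS and MINUS oligonucleotides, and include each primary alone. Only then should the knockout reduce puncta to near background.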